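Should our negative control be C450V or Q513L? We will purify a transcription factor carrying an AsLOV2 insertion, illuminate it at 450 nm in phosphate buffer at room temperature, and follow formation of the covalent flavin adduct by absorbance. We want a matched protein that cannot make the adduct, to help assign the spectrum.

Whenever one substitution is expected to give a zero, ask whether some surviving activity could feed the readout. For that to happen, there must be a route to the measured signal that bypasses the missing part.

Overnight gene expression may offer such a route. There, C450V can still switch about twentyfold, possibly through flavin photoreduction, and Q513L is the better first choice. Labs disagree on this, so anyone using that readout should check their construct.

Your readout, however, is the adduct itself, which is a bond to the sulfur of Cys450. Valine has no sulfur and cannot form it. Q513L keeps the cysteine and still makes the adduct, so it would not serve. Use C450V, and record its spectra alongside the parent's in the same buffer and light.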